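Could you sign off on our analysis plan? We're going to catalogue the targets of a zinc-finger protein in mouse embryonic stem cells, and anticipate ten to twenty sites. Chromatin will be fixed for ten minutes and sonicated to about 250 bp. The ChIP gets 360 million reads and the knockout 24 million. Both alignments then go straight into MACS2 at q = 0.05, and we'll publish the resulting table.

I'd pause over the mismatch in size between the measurement and its baseline. Programs commonly absorb such a mismatch with a multiplier, but data that have been multiplied down are not necessarily interchangeable with data gathered in smaller quantity. Whether the two give the same detections has to be tested.

Your ChIP is fifteen times deeper than your knockout, and for a factor with so few sites the two routes can differ badly. Handing MACS2 everything may cost about half the peaks obtainable from random subsets near control depth. The explanation isn't settled, and the evidence covers one factor and an old release. The risk is a table that looks clean while omitting real targets.

I'll sign off with these additions. Estimate fragment length, L, by strand cross-correlation. Before deduplication, draw five independent random samples of about 30 million ChIP reads, and call each against the knockout at your usual threshold. If the full library gives fewer peaks, don't build the table from it.

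Then ask whether the short list is complete. Call the samples again with `-p 0.001 --scale-to large --nomodel --extsize L`, expecting mostly noise, and run irreproducible discovery rate analysis on all ten pairs. Keep peaks that consistently pass 0.01, compare them with the strict calls, and confirm them in a biological replicate.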